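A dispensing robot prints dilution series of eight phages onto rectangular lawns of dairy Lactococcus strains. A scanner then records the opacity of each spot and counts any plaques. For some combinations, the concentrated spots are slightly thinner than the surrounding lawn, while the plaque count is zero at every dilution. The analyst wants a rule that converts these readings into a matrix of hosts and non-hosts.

Thinning can occur without progeny, and progeny can arise without spreading into plaques. Hosts and non-hosts can therefore give identical scans, so mark these combinations undetermined.

Only replication increases phage numbers, which makes log10(final titre / starting titre) the deciding quantity. Infect growing broth cultures at 0.1 phage per cell, keeping the input small. Titrate supernatants on the propagation strain initially and after 24 hours. Enter a broth-identified host when the rise exceeds titration error and cell-free drift in two independent, duplicated experiments, with uninfected cultures excluding resident phages. Otherwise, enter "no amplification detected".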